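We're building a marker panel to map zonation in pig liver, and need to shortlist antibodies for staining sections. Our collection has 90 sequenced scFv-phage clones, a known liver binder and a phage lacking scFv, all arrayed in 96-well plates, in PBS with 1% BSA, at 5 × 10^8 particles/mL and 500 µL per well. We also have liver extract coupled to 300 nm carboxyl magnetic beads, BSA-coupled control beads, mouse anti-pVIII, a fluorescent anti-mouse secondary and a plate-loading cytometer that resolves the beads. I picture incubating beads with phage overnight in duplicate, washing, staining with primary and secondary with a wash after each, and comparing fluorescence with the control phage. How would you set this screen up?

A bright well could mean that the scFv recognizes liver, but a sticky clone binding the bead surface would look the same. Phage lacking scFv cannot separate these, because the stickiness may lie in the scFv itself. Your BSA beads largely can, provided every clone meets them. True albumin binders worry me less, since the 1% BSA should compete them away, and direct binding of the detection antibodies to extract will show in the control phage wells.

A dim well is the more serious ambiguity, because a good binder spread over too many beads looks like a nonbinder. A 100 µL aliquot contains 5 × 10^7 phage, while just 10 µg of 300 nm magnetic beads contains roughly 4 × 10^8 beads, depending on density. Even with complete capture, most would carry no phage, and incomplete scFv display would make matters worse. The many copies of pVIII make each bound phage bright, and overnight incubation helps capture, but neither fixes that shortage when fluorescence is read bead by bead. I am confident of the arithmetic, though less sure how few beads you can recover through three rounds of washing.

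I would therefore first test 10^5, 10^6 and 10^7 liver beads per well against 100 µL of the known binder or control phage, using single wells to conserve stock. Take the bead number giving the clearest separation with a few thousand singlet events remaining. Then run your overnight protocol with each clone in duplicate on both liver and BSA beads, which uses 400 µL of the 500 µL. The two controls will need replenishing at the same titre to appear on every plate. Shortlist clones whose duplicates both exceed the control phage, ranked by liver-to-BSA median fluorescence, and keep the moderate ones, since an antigen confined to one zone is diluted in whole-liver extract.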